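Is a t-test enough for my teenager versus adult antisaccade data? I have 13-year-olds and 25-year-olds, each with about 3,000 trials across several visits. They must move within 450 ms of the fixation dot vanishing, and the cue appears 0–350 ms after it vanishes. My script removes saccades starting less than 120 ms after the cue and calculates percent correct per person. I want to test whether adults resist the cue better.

Restore those fast saccades first. In urgent tasks like yours, capture peaks around 100 ms after the cue, so your filter deletes much of the effect, along with the guesses that establish chance. The remaining average mixes leftover capture, rule lapses and how late each person responds.

For every trial, subtract cue onset from saccade onset. Label first saccades within 45° of the goal correct and those within 45° of the cue errors, reporting others separately. Pool the gaps, then plot each person's correct / (correct + errors) against that interval in sliding 20–40 ms bins. Fit the maximum of a sigmoid descending from 0.5 and an ascending one.

Your main age comparison should use the time when the rising curve hits 75%. Also measure capture by averaging max(0, 0.5 − accuracy) over a fixed window, say 70–170 ms. Take lapses as the error rate after each group plateaus, and bootstrap trials for intervals.

Not every lab gets the same pattern, so check for a chance baseline, a well-populated dip and a real plateau at both ages.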